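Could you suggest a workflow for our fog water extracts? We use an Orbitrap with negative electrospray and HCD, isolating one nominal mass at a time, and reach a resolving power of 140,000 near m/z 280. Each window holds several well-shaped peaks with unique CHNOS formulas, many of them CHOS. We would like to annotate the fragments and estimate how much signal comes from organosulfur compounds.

Most people would begin by restricting fragments to subformulas of each precursor. That can never reveal an omitted element. Your peaks are 280/140,000 = 2 mDa wide, enough to conceal P-, Cl- or F-containing ions whose signal you would credit to sulfur.

1. Recalibrate with water and CO₂ losses, keeping peaks without formulas.
2. Compute all measured precursor-minus-product differences for singly charged ions within each window.
3. Compare them with thousands of negative-ion reference losses, including HCl, HF and HPO₃. Begin at ±0.2 mDa and widen this if your standards require it.
4. Before discarding anything, count the matches that each formula cannot explain. This is your test of the formula.
5. If phosphorus or halogen matches exceed decoy matches as you vary the tolerance, reassign with those elements and list the peak separately as possibly mixed or misassigned.

Support for this approach comes from one instrument, without spiking, so check flagged peaks at higher resolution or through isotopologues. Matches will not tell you what fraction of a peak belongs to sulfur compounds.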